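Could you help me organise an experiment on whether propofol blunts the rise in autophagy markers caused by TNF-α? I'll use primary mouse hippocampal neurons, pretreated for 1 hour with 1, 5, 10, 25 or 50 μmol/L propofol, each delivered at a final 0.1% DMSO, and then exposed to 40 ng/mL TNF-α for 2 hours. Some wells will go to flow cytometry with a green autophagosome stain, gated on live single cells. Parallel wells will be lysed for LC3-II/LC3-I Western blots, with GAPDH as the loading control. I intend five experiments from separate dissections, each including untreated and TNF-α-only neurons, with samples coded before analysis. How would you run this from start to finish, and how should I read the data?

If this experiment gave a wrong answer despite clean controls, one candidate would be the solvent, since only the propofol wells are specified to contain DMSO. To mimic protection, however, 0.1% DMSO would have to suppress much of the TNF-α response within three hours, which is unlikely at so low a concentration. Being constant, it also could not create a dose-dependent trend. Adding it to the comparison wells settles the matter at no cost.

A second candidate is interpretation. Both assays measure autophagosome abundance, which can fall through slower formation or faster clearance. That leaves the question about markers intact, although a claim about flux would need parallel bafilomycin A1 wells.

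The design can therefore go ahead. Culture neurons to a fixed age, such as 10 days, and randomise wells. Prepare 1,000-fold propofol stocks in glass, pretreat for one hour, then add TNF-α for two hours without changing the medium. For cytometry, detach gently, stain with identical timing and record median fluorescence in live singlets, noting viability and recovery. Lyse parallel wells cold, resolve on 15% gels, transfer to 0.2 μm PVDF and quantify LC3-II/LC3-I and LC3-II/GAPDH from unsaturated bands. Compare each dose with TNF-α alone, blocking by dissection (n = 5) and using Dunnett's correction. First confirm that TNF-α raised both readouts. A graded return towards baseline in both, with preserved viability, then shows that propofol blunts the marker rise, whereas a fall only at a dose that kills cells suggests toxicity.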